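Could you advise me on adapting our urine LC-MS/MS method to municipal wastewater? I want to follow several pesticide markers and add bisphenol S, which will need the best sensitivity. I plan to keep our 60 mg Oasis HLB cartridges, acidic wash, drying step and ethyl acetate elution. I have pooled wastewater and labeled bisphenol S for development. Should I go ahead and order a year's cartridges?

Hold the bulk order. From urine, your procedure recovers bisphenol S much less well than it does with 30 mg Bond Elut Plexa, even though most compounds do fine. Perhaps HLB's pyrrolidone groups grip it too firmly for ethyl acetate, or perhaps the bigger bed stays damp and elutes poorly. Wastewater could show the same gap, so check with a small pack of each.

1. For each sorbent, run a reagent blank, a wastewater blank, three aliquots spiked before loading, and three spiked after elution but before evaporation. Use labeled bisphenol S to avoid background.

2. Include your pesticide markers. In urine, 5-hydroxy-imidacloprid strongly favors HLB, so switching can carry a cost.

3. Wash Plexa with 1 mL of 1% formic acid in 5% methanol, dry, and elute with 1 mL of ethyl acetate. Double both volumes for HLB.

4. Calculate percent recovery as 100 × early-spike area / late-spike area.

Order HLB if its recoveries approach 100%. If it loses much of the bisphenol S and Plexa recovers it well, order Plexa.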